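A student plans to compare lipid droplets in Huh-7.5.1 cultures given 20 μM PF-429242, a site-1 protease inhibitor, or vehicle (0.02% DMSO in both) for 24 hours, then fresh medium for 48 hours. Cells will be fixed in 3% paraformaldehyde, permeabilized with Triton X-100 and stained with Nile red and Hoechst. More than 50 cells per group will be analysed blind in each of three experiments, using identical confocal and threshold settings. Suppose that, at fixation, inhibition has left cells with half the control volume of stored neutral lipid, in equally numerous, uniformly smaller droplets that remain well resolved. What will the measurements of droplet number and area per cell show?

I'll start with the geometry. If each droplet has half the volume, its diameter falls to about 79% of control and its cross-sectional area to about 63%. Since the droplets remain well resolved, few should slip below a sensible threshold, so the count should hold.

Could the DMSO shift the baseline? At 0.02% it is well below the levels that usually disturb lipid metabolism, and both groups receive it. It would need to interact strongly with the inhibitor to distort the comparison, which seems very unlikely.

I pause longer over the Triton, because paraformaldehyde does not crosslink neutral lipid. Harsh extraction could shrink or erase droplets, but a brief, mild treatment, such as 0.1% for a few minutes, generally leaves their cores stainable. To change the reading, it would have to strip the smaller droplets preferentially, and these are only a fifth narrower. Neither dye needs permeabilization, so the step could simply be omitted.

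I therefore expect about the same number of droplets per cell, with total droplet area roughly 63% of control, a fall of 35 to 40%. That is what a halving of stored volume looks like in two dimensions.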